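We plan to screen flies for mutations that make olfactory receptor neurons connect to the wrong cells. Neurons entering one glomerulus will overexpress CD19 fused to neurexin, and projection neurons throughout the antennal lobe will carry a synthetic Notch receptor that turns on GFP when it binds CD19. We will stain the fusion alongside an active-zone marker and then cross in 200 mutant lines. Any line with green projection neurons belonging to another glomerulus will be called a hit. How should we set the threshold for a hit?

An overexpressed neurexin fusion can produce your hit phenotype in normally wired flies. To see what this does to the threshold, follow the signal.

The receptor responds to ligand on a touching membrane, with or without a synapse. The labeled count is therefore the sum of detected partners, activated non-partners and reporter leak. Untargeted ligand makes the second term large. A neurexin fusion can contribute to it despite reaching active zones, most likely through ligand lying outside synapses, though it might just present more active ligand. Staining locates the protein but measures none of these terms.

In wild-type flies, uniglomerular neurons of other glomeruli are known non-partners, so their count contains only the last two terms. Driverless flies supply the leak alone. This gives:

False labeling = mean outside count with driver − mean outside count without driver.

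Results differ between labs, so measure this yourself before crossing in mutants.

1. Express your fusion in the donor neurons of wild-type flies. In separate flies, express synaptobrevin and syndecan fusions, which label uniglomerular neurons only in donor glomeruli but can miss a glomerulus altogether.
2. Keep the receptor broadly expressed, using a version with neuroligin's intracellular domain.
3. In 10–20 lobes per ligand, and in driverless controls, count labeled uniglomerular neurons with dendrites inside and outside the donor glomerulus.
4. If known partners are absent, stain for the receptor, add a second ligand copy and repeat both counts.

If neurexin labels the partners and its outside count matches background, keep it. If that count exceeds background, switch domains or try a lower dose, and count again. Screen only with a ligand that passes. Call a line a candidate when its outside count reproducibly exceeds that ligand's wild-type range, and require electron microscopy or paired recordings before calling it miswired.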